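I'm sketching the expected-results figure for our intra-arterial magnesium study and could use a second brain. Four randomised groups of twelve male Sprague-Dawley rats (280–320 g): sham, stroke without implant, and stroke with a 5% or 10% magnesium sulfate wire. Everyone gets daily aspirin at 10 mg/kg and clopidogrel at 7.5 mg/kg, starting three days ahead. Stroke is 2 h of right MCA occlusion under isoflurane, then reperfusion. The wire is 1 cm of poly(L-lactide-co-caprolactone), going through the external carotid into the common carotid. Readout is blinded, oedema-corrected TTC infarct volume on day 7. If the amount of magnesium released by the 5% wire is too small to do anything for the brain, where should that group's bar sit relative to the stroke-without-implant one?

The 5% rats have a piece of polymer in the carotid and the comparison rats don't, so an ineffective dose leaves you looking at the effect of the wire itself. To move the bar, it would have to restrict flow appreciably, throw emboli or shed something active.

None of those looks likely here. Assuming a wire around 0.3 mm across in a lumen of roughly 0.8–1 mm, it takes up about 10–15% of the cross-section, well short of a flow-limiting narrowing, and the circle of Willis provides backup. It goes in through the external carotid, the usual route for filament occlusion, so it adds little surgery. Clotting is the most plausible risk, but aspirin and clopidogrel are established three days beforehand, and both groups share any effect those drugs have on the infarct. The polymer degrades over months, so a milligram or so releases a negligible amount of acid into flowing blood in one week. Meanwhile, two hours of MCA occlusion produces a large infarct whose size is mostly set by that insult and the animal's collaterals.

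Draw the 5% bar level with the stroke-without-implant bar, with similar error bars, and put sham at essentially zero. With a typical SD of roughly 20–30% of the mean and twelve rats per group, the real bars could land about 10% apart in either direction just by chance.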